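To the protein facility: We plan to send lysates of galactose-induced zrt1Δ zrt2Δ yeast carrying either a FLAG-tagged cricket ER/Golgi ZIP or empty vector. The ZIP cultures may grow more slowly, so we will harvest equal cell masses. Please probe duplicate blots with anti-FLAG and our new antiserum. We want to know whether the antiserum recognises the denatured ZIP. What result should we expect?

Cross-reaction with yeast proteins is unlikely to mislead us, as your vector lysate will reveal it. A growth lag in cells making an internal transporter raises a separate issue, since moving an ion disturbs both its origin and its destination. ZIPs of this kind can slow even your uptake mutant, probably through cytosolic zinc overload, and explaining such a lag would call for a TPEN chelation test.

That may well happen in your cultures, but you are asking only about antibody binding. The reason for slow growth won't change the epitopes on a denatured protein, and FLAG will independently show that the protein is there.

Send the lysates as planned, and we will load equal protein. If the antiserum works, expect a band that matches the FLAG band and is missing from the vector lane.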